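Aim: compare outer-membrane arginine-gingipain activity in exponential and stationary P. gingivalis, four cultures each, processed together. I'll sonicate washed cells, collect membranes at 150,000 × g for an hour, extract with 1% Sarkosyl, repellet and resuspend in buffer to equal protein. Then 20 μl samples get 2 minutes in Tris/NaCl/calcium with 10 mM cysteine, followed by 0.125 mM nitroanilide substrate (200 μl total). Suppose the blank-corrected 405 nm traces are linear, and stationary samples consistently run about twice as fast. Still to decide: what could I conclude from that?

Sarkosyl does more than dissolve inner membrane: it can alter protease activity and form a haze with calcium. Direct addition of a 1% extract would put 0.1% in the assay, but here the membranes are repelleted and resuspended in buffer. If roughly 5–10% of the resuspended volume were retained liquid, the assay would contain about 0.005–0.01%, plus some membrane-bound detergent. Both phases receive the same treatment and are matched for protein, so this residue would need a remarkably unequal effect to create a twofold difference. Developing haze is also unlikely to give consistently linear traces.

Cysteine reduces the catalytic thiol, and stationary-phase enzyme might start in a different oxidation state. Substantial activation continuing beyond the two minutes would bend the traces upward, however, and they are straight. Calcium stabilises the enzyme equally in both sets. The assay thus measures activatable enzyme, which need not equal the activity in the living culture.

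Washing removes free enzyme and shed vesicles, while sonication and extraction can release some surface gingipain. These steps define the fraction being measured. To explain the result alone, gingipain recovery relative to other protein would have to differ twofold between phases, which is unlikely with parallel processing. Equal protein loading does mean that the result is per milligram of that fraction, whose other components can also change with growth.

The supported conclusion is that stationary cultures have about twice the cysteine-activated arginine-gingipain activity per milligram of Sarkosyl-insoluble, outer-membrane-enriched protein, taking the substrate to be the usual arginine nitroanilide. More active enzyme in that fraction is the likeliest explanation. The rates alone do not separate RgpA from RgpB, distinguish abundance from activity per molecule, or establish greater total production per cell.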